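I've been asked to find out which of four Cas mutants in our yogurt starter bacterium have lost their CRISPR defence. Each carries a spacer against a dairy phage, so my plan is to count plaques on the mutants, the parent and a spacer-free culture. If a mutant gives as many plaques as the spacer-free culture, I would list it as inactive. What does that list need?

It needs a second measurement. In E. coli type I-E, a weakened variant can give no plaque protection yet cut target-plasmid transformation about tenfold. That is untested in our starter, so plaque-negative means unresolved. I'll transform each such mutant and the parent separately with empty vector, a protospacer-plus-PAM plasmid and a single-mutation escape version, three times, comparing colonies per microgram within strains. The parent must restrict the target, and escape must match empty. Then I'll list mutants with a target-only drop as active, and those with no drop as having no detectable interference under these conditions.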